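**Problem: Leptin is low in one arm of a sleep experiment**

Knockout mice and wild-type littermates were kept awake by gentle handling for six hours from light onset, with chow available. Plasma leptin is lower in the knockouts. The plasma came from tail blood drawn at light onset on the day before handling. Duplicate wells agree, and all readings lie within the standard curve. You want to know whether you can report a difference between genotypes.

**Diagnosis:** Check when the blood was drawn. Samples taken during or after deprivation can reflect altered energy balance, since mice kept awake may become about 5% lighter despite having food, and their intake can be anything from normal to over double. This varies from lab to lab, so such samples require your own intake measurements and time-matched weights. Lost weight then calls for fasted sleeping controls or supplementation, as pair-feeding is inadequate by itself. Added eating calls for matched rations or food removal from both groups, and does not exclude a deficit.

Your blood was collected a day before anyone kept these animals awake. The deprivation cannot have affected it, and those extra controls would add nothing to this comparison.

**Action:** Analyze the assay normally. Average the duplicates, treat each mouse as one observation, and compare genotypes with your planned test, accounting for sex and litter as the design requires. Report the estimate and its confidence interval as a baseline difference in leptin at light onset, stating that sampling preceded the handling.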